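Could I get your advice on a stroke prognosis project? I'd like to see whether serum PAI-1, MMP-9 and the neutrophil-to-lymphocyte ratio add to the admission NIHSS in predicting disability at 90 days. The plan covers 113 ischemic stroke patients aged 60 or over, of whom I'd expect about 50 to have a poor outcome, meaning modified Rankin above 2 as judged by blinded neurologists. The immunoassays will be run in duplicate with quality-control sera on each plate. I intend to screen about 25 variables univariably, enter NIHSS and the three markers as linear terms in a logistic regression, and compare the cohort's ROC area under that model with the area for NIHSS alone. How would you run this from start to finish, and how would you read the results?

Let's start with how much information we have. Fifty poor outcomes and four coefficients give about 12 events per predictor. We might worry that fitting and testing on the same patients flatters the model, but with four fixed linear terms the optimism in ROC area should be roughly 0.01 to 0.03. That would not turn a useless model into a good one, although it could account for a tiny gain over NIHSS. The 25-variable screen would matter much more if it chose our predictors, but we have already named them.

Next we compare the possible gain with our precision. NIHSS alone may give an area around 0.8, with a rough 95% margin of 0.08. The paired difference will be tighter, but a true gain of 0.02 could easily be missed.

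So we can run this essentially as planned. We fix the four terms beforehand, keep the screen descriptive, standardize sampling and clotting times because platelets and neutrophils release these proteins into serum, and pursue complete 90-day follow-up. We test the three markers together with a likelihood-ratio test against NIHSS alone, then report both areas, their difference and calibration, using bootstrap refitting to subtract optimism. An apparent gain of around 0.05 or more with a convincing likelihood-ratio test should largely survive correction and would support added prognostic value, pending external validation. A gain of 0.01 to 0.02 would be inconclusive.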